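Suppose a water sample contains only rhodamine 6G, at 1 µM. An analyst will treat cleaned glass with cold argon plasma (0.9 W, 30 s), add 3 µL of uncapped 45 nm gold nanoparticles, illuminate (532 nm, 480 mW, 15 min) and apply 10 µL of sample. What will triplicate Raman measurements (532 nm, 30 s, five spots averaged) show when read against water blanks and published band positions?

The spectrum will come mainly from molecules on the deposited gold, especially in gaps between particles. Gold is only a modest enhancer at 532 nm, but rhodamine 6G absorbs strongly there, adding substantial resonance enhancement. The cationic dye also adsorbs readily, so 1 µM is a comfortable concentration.

Fluorescence is the main thing that could hide the bands. It would dominate if most of the illuminated dye were away from the metal, as on bare glass or in a deep droplet. Gold quenches the adsorbed dye, however, so with the focus on the deposit I would expect peaks on a sloping background.

The plasma and laser treatments could also change how the dye binds and shift its bands. Both finish before the sample arrives, so neither can damage the dye directly. Adsorption typically changes relative intensities and moves bands by a few wavenumbers, whereas spoiling a match across the whole pattern would take shifts of tens.

Without rhodamine, you would see broad glass and gold backgrounds, perhaps with carbon features near 1350 and 1590 cm⁻¹. These would appear in the water blanks too and cannot reproduce the dye's set of sharp bands. The sample contains no other solute to mimic them.

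The triplicates should therefore show recognisable rhodamine 6G, with bands near 612, 773, 1185, 1310, 1362, 1510 and 1650 cm⁻¹ that are absent from the blanks. Intensity will vary between spots, but the positions should agree with published values closely enough for a clear identification.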